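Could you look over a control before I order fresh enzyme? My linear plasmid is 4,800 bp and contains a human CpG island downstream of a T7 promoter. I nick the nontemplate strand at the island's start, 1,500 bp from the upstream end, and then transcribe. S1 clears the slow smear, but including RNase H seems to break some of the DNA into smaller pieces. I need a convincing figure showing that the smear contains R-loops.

Your enzyme may be fine. The nick lets the displaced strand peel away and fold, probably through ordinary hairpins. The RNA is then the template's only cover, and removing it lets S1 sever the molecule.

1. Run a DNA folding prediction downstream of the nick. Strong folding favors this explanation, though there is no cutoff.
2. Confirm that nicking is nearly complete, and lower S1 until nicked, untranscribed DNA barely breaks.
3. Set up sixteen reactions, with and without nicking, transcription, RNase H and S1. Add the nucleases simultaneously, since gaps may close during a delay.
4. On a native gel, look for a crisp 1,500 bp band and a smear around 3,100–3,200 bp, which is the downstream arm minus a hybrid of 100–200 nucleotides. Both should be prominent only with all four treatments, and plenty of DNA should stay full length.
5. Verify separately that RNase H eliminates the S9.6 supershift.

This model rests on one GC-skewed region, so if you can, check by atomic force microscopy for forks that survive RNase H only on nicked DNA.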